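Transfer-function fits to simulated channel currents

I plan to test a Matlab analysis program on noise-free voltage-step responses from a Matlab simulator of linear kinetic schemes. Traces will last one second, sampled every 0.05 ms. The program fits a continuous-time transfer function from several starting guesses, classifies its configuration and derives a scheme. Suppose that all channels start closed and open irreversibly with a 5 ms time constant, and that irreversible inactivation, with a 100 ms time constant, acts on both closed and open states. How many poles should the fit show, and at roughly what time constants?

You can solve this scheme by hand. Opening occurs at 200 per second and inactivation at 10 per second. The closed state empties by both routes, so its occupancy is exp(−210t), with t in seconds. Since inactivation acts equally on both states, the total not yet inactivated is exp(−10t). The open probability is the difference, exp(−10t) − exp(−210t). The inactivated state is absorbing and carries no current, so it adds no further decay term.

Using Matlab for both simulation and fitting could in principle let shared numerical errors flatter the program. To matter here, though, those errors would have to shift a time constant by several percent or create an extra component. Double-precision rounding is many orders of magnitude too small, and ordinary solver error should also be negligible for such a simple linear system. The expression above gives you an independent check in any case.

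The recording window is also adequate. You have about 95 samples per fast time constant and ten slow time constants in the trace. The two components have equal and opposite amplitudes and are well separated, so neither should be missed. If you force a higher-order fit, any extra poles should have negligible weight or cancel against zeros.

Expect two real poles, at −210 and −10 per second, corresponding to about 4.8 ms and 100 ms. The fast one is slightly shorter than 5 ms because opening and inactivation both drain the closed state. Apart from current scaling, the transfer function is 200s/[(s + 210)(s + 10)], with a zero at the origin because the current decays completely, so let the fit include a zero. The trace should peak at about 15 ms with an open probability near 0.82, and subtracting the slow rate from the fast one recovers your 5 ms opening time constant.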